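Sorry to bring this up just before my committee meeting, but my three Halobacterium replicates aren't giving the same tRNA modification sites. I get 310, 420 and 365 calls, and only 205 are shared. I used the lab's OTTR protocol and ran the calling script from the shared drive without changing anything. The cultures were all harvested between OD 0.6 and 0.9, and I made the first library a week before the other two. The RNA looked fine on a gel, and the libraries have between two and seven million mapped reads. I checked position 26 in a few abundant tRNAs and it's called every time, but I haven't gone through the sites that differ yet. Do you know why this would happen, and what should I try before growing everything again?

You probably don't need to regrow anything. My best bet is that unequal depth and sites near the calling threshold explain most of the disagreement. Consistent calls at position 26 are reassuring, although strong sites are the easiest to reproduce.

I would check these in order:

- Depth may determine what gets called. See whether the deepest library has the most calls, then downsample all three to two million mapped reads and compare positions with at least 100 reads in each.
- Weak sites may straddle the cutoff. Look up the script's threshold and plot mismatch rates between replicates. A site at 4%, 6% and 7% agrees well but fails a 5% filter once. In archaeal OTTR data, background at G and C often exceeds 5% and can test significant. If those bases dominate the disagreements, try requiring over 10% for G/C and 5% for A/U, with adjusted p < 0.05. Check these starting cutoffs against your own background.
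- Preparation day or growth stage may matter. If well-covered sites still differ substantially, see whether the first library is the outlier or the differences follow OD. Three samples can only hint at either.

If one library remains an outlier, remake it from stored RNA alongside one of the others. Regrow at a matched OD only if that difference persists.

For your committee, show the scatterplots and present the shared sites that clear those cutoffs as reproducible candidates, with those found in two replicates as provisional. Weaker significant sites are provisional even if shared, since background also reproduces. Label poorly covered positions as not assessed, since a missing call doesn't mean the site is unmodified.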